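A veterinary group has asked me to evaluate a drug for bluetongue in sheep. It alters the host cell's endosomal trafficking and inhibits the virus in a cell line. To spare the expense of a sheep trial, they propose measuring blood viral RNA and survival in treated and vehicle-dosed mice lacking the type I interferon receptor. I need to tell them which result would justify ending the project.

Most of us would start by saying that a drug which cannot help mice does not merit a trial in sheep. But the intended patients have interferon receptors, and this drug acts on the host. With dengue, trifluoperazine is active in wild-type macrophages yet fails in both the macrophages and the animals of the receptor-deficient AG129 strain. Either a need for interferon signaling or a difference in genetic background may underlie that. Bluetongue in another knockout is some distance from that case, but close enough for me to check.

I will ask for infected bone marrow-derived macrophages from the proposed strain and from wild-type mice, each treated with drug or vehicle. After confirming viability and viral replication, we will compare viral RNA and infectious titer with the vehicle values from the same strain.

If the drug works in knockout cells, failure in adequately dosed mice is a sound reason to stop. If it works only in wild-type cells, I will report efficacy as unsettled, postpone the sheep trial, and commission tests in interferon-competent primary sheep cells.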